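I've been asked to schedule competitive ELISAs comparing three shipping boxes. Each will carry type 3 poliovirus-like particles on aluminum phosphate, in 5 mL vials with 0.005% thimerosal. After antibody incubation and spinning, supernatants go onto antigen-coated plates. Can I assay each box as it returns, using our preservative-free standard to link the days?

That link assumes two different liquids behave alike in the assay. But whatever accompanies a sample can hamper the detection step, leaving a cleaner standard untouched. I remember that small solutes in blood plasma, possibly salts, suppress its digestion by a protease, even in dilute runs, and the effect gets blamed on the protein.

My extra solute is thimerosal, which the spin won't remove. It can lower the top of the curve and alter its slope, probably through damage to the coating antigen or antibody. Since less colour means more antigen here, a poor box could pass. I can't say how large the error would be.

So the schedule depends on reserving vials now. I'll keep some of the same fill, preservative and all, at 4 °C, and refrigerate returning vials until I can run all three boxes together. I'll dilute shipped and reserved vials identically, take the plateaus and slope from the reserved ones, and report 100 × reference EC50/sample EC50 for each box.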